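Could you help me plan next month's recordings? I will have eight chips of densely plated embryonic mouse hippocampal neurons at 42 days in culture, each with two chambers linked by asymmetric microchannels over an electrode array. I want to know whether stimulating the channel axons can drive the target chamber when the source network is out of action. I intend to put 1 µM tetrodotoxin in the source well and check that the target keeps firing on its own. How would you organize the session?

I would use the glutamate antagonists CPP and CNQX instead. Tetrodotoxin on the source side removes roughly nine tenths of target responses, even against counterflow, probably by reaching the axons you stimulate. The target's spontaneous rate stays normal, so your check would pass and you could wrongly dismiss a working pathway.

That expectation comes from older cultures scored by network responses rather than spikes, so it is not a matched comparison. Still, the antagonists leave axons excitable, and they work for your cells, chip and age.

1. Record spontaneous and evoked baselines in both chambers. Deliver 200 biphasic pulses at ±800 mV, with 260 µs per phase and 3 seconds between pulses.
2. Perform a sham medium exchange and record again, so you can see what handling does. Exclude the first 20 minutes after this and every other manipulation.
3. Add CPP plus CNQX to the source chamber at a final concentration of 50 µM.
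4. Keep the target's fluid about 2 mm higher, giving roughly 17 Pa against drug spread. Do not count on this to keep the channels free of drug.
5. Repeat the pulses and count spikes from 10 to 300 ms after each one in both chambers. Inspect the source for leftover firing, since intrinsic and directly evoked spikes survive synaptic blockade.

Source responses should vanish while target evoked spiking remains close to baseline. Expect large target responses to peak around 20 ms sooner, and large spontaneous bursts to be slightly weaker and about 30% closer together. Those shifts could reflect the blockade, handling or elapsed time.

Your counts will include recurrent activity. To call any part monosynaptic, you would need early, time-locked spikes that disappear when the target's receptors are blocked. For your present question, run all eight chips with the antagonists and compare each with its own sham recording.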